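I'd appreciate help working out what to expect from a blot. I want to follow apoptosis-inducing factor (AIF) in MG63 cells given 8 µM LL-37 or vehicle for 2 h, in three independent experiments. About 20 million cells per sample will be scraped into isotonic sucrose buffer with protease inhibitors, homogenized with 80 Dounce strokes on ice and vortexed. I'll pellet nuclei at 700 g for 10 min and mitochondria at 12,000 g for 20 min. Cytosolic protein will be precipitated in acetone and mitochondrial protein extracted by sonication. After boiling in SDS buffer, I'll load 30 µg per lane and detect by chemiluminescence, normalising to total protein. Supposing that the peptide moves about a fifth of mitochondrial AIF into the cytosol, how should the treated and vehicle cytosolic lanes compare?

If your blot showed no difference despite even loading and a clean transfer, I would first suspect homogenization. Eighty Dounce strokes plus vortexing could damage mitochondria and put AIF into both cytosolic fractions, which total-protein normalisation would not reveal. However, mature AIF is anchored to the inner membrane and generally needs cleavage for release. Tearing the outer membrane therefore frees it much less readily than cytochrome c, and most damaged mitochondria will still pellet at 12,000 g. Cold, isotonic buffer and protease inhibitors also help.

As a rough illustration, if preparation leaves 5% of mitochondrial AIF in the supernatant, the vehicle cytosol contains 5% and the treated cytosol about 24%, a nearly fivefold difference. At 10% background, the comparison is 10% against 28%. Background would have to reach about half the pool to shrink the difference to 1.2-fold, which is unlikely for this protein. An inner-membrane marker such as COX IV in the cytosolic lanes would reveal carryover of fragments.

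The other hidden step is loss before fractionation. LL-37 can permeabilise the plasma membrane, so some released AIF could escape into the medium, and some could move on to nuclei that you discard at 700 g. Those losses would have to remove most of the released pool to erase the difference. Your premise puts that fifth in the cytosol, and leakage would also remove other soluble proteins, which loading equal protein partly compensates for.

You should therefore see a clearly stronger AIF band in the treated cytosol, probably by severalfold, against a faint vehicle band. Released AIF may run at about 57 kDa, slightly below the 62 kDa mitochondrial form. The exact ratio will depend on the vehicle background and an unsaturated exposure. The mitochondrial lane should fall by only about 20%, which will be much harder to see.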